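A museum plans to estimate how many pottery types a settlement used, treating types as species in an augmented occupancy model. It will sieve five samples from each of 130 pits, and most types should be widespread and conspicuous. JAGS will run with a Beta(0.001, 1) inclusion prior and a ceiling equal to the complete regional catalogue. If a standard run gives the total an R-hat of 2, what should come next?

Too little augmentation is the usual suspect, but the ceiling already covers every possible type. More telling is that the search is close to exhaustive. When a sampler can remove an item only after emptying every place that holds it, numerous well-filled places probably make removal very rare.

Here the items are unseen pottery types, and the places are pits. Chains could linger at different totals, and the museum might wrongly decide that it had dug too little.

In species surveys fitted this way, richness has its worst R-hat when almost nothing was missed, because inclusion indicators mix slowly, whereas sparse surveys tend to give wide, often inflated totals. For pottery this is a suspicion to check. Average [1 − ψ(1 − (1 − p)^5)]^130 over the fitted distributions of occupancy ψ and detection p. If this missed fraction is tiny, restart chains with none, half and all of the unseen types included. Diagnose the hyperparameters separately, look for long flat stretches in each trace of the total, and report any that persist.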